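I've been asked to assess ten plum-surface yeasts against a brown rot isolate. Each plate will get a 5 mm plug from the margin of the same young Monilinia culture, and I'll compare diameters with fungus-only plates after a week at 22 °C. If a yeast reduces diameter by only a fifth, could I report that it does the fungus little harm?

Unequal inoculum is the usual objection, but matching plugs from one margin take care of that. The weaker link is the step from how much was built to how well the builder is doing. Damage that arrives late leaves earlier growth in place, so even fatal damage can barely register.

Here the diameter would preserve Monilinia's first few good days, whatever the yeast did afterwards. I don't know that any of these yeasts kills, but I could be calling a lethal one harmless. Equally, a fifth might be just the cost of sharing a plate. All I could report is a smaller colony.

To speak about harm, I need regrowth as well as inhibition. I'll lift equal plugs from a fixed position in all the colonies, away from the yeast, onto fresh agar, and compare them once the controls are growing well. Normal regrowth would show a passing effect. None would suggest killing, provided that no yeast has come along to keep suppressing it. I'll also include a non-antagonistic yeast for a baseline and a second Monilinia isolate in case susceptibility differs, with three plates each, and report both measures for each isolate.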